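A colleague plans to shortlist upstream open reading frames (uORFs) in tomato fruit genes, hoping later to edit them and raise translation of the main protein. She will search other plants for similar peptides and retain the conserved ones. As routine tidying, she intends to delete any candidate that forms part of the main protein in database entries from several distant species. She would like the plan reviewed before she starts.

Deleting everything that is widely fused to the main ORF is a natural way to remove misannotated protein fragments, but it can remove regulators too. The S-adenosylmethionine decarboxylase uORF really regulates translation, yet it appears fused in about a quarter of homologous transcript records, with fused proteins listed for distant species. That figure is known from this one family, which is enough to show that widespread fusion does not prove misannotation.

She should replace her deletion rule with a proportion. Each uORF goes into a tBLASTx search of green-plant RefSeq transcripts, with E-values allowed up to 2000. She keeps transcripts whose largest ORF also matches the tomato main ORF in frame at an E-value below 0.1. A uORF match inside that largest ORF, in any frame, is fused, and any other is separate. Given at least ten transcripts, she calculates fused / (fused + separate) and sets aside values of 0.3 or more. This cutoff retains known plant regulators, though it has not been shown to outperform other filters.

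The remaining peptides must be conserved in at least three taxonomic orders. With one sequence per flowering-plant order, their median pairwise Ka/Ks must be below 0.5 and significantly below a simulated null at q < 0.05. She should then examine protein databases and splice variants, tolerating fusions in a few species and flagging widespread ones, because suspected fragments can also score about a quarter.

For flagged or borderline candidates, the first experiment to try compares reporters carrying the native leader and a leader with the conserved region frameshifted, the frame being restored before the stop codon. Activity is normalized to a co-transfected control and divided by normalized reporter mRNA. Higher translation from the mutant indicates sequence-dependent repression, while a negative result leaves other conditions open.

She should shortlist conserved candidates below 0.3 and hold the widely fused or borderline ones as unresolved.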